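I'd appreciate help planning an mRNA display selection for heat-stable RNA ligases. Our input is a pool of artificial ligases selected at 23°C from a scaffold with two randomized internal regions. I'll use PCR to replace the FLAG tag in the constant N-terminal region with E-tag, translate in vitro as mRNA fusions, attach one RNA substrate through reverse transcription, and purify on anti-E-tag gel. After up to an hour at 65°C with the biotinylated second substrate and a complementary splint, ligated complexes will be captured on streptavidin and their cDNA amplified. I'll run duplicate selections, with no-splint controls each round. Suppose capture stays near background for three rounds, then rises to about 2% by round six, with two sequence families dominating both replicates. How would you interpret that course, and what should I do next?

Moving a selection from 23°C to 65°C relies on the nucleic acids tolerating the heat. The puromycin linkage is covalent and the long mRNA/cDNA hybrid should hold, but a short splint could melt, so check that both arms are designed for 65°C. Serious melting would prevent enrichment, however, and a splint-dependent rise would show that enough pairing survives.

The tag swap could handicap variants that use FLAG residues for folding. But the selected regions are internal, and the swap would have to disable nearly the whole pool to defeat the selection. Any survivors have been selected for the same bond-forming reaction while carrying E-tag.

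Provided the no-splint controls stay low, I would read this as real enrichment of rare ligases active at 65°C. Three flat rounds are expected while they multiply beneath background, and 2% is credible for a single-turnover selection. The shared families were probably both present in your input.

Next, express several members of each family as free proteins, initially keeping E-tag. Confirm splint-dependent product on denaturing gels, compare rates at 23°C and 65°C with the parental ligases, and measure melting curves. If you want faster enzymes, continue with mutagenesis and shorter incubations.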